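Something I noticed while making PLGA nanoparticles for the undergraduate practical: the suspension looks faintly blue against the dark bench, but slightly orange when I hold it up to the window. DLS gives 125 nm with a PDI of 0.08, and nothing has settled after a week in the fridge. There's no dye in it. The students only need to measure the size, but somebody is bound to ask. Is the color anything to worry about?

No, that color is just what a good suspension of 125 nm particles should show. Particles smaller than the wavelength of light scatter blue much more strongly than red. Against the dark bench you see the scattered light, so it looks blue. Against the window you see the light that got through, which has lost some blue and looks orange. A PDI of 0.08 and no settling after a week both fit a uniform, stable batch.

For the students, it's essentially why the sky is blue and sunsets are orange, and in colloids it's usually called the Tyndall effect. You can show it by shining a white phone torch through the vial in a dim room and having them look from the side, then through the vial toward the light. A vial of water makes a good comparison.

It also gives you a quick check on the day. If the same suspension has turned chalky white or developed flecks, it has probably aggregated, so rerun the DLS. If it looks as it does now, go ahead and hand it out.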